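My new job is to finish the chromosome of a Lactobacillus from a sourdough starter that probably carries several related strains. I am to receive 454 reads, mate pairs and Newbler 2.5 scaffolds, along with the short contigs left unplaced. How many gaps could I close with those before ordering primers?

The natural first move is to look for contigs whose ends match both flanks exactly. That loses real bridges in mixed Dehalobacter assemblies from this assembler, where repeat tips often suit only one locus, and my data are similar. So I'll accept local overlaps above 95% identity and search each discordant tip alone. Tips that match another copy's flank and lack support from locally anchored reads give way to my unique flank. Other conflicts stay open. I'll count overlaps once, check junction pairs and estimated gap lengths, and order primers for whatever remains.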